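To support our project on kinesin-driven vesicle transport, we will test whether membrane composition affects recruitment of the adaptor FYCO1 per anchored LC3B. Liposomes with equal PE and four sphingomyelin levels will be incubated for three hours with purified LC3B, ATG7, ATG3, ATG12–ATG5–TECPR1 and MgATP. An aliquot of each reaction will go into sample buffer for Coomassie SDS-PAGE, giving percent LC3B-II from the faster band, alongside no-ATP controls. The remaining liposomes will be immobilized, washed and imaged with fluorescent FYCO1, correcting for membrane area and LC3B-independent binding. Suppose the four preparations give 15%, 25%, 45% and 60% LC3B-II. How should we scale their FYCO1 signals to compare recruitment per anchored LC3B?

The natural scaling is to divide the corrected FYCO1 signals by 0.15, 0.25, 0.45 and 0.60. With equal LC3B and lipid inputs, that works provided the faster band represents LC3B attached to the liposomes you image. Your corrections already handle membrane area and LC3B-independent binding, washing removes soluble protein, and Coomassie should stain the two forms similarly enough for a fourfold range.

The weaker link is the identity of the band. You are running the whole reaction, and mobility alone does not establish lipid attachment. ATG7 and ATG3 activate LC3B's C-terminus whether or not it ultimately reaches PE, and three hours leaves time for side reactions. An adenylated or internally cyclized form could run near LC3B-II while remaining soluble. I recall faster bands appearing in lipid-free reactions of this kind, although I am unsure of their chemistry or abundance under your conditions. The no-ATP control cannot exclude them, because they would also require ATP.

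Such an error would not necessarily cancel. Sphingomyelin stimulates TECPR1-dependent lipidation, so the low-sphingomyelin reactions could leave the most activated LC3B available for side reactions. If, for illustration, ten percentage points of each band were soluble product, the anchored fractions would be 5%, 15%, 35% and 50%. Identical recruitment per anchored molecule would then appear to rise 2.5-fold across your series. That is the very effect you are looking for, and replication would reproduce it.

I would therefore not scale by those four percentages, since they risk creating a false dependence on sphingomyelin. Float an aliquot of each preparation through a density gradient, quantify the LC3B-II recovered with the liposomes against LC3B standards, and express it per recovered lipid. Run a complete reaction with ATP but no liposomes through the same procedure to confirm that soluble products stay behind. Then divide each corrected FYCO1 signal per membrane area by that measured LC3B density.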